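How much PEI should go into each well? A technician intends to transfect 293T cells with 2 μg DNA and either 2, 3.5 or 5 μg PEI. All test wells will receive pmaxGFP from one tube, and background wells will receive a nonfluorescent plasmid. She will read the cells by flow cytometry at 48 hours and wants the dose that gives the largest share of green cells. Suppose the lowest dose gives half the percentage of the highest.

A cell's reading arises as autofluorescence plus light detected from its reporter. Write this as F = A + bN, where A is background, N is the amount of reporter and b is the detected signal per unit of it. The cytometer calls a cell positive when F exceeds a threshold T. Percent positive is therefore the share of cells for which N > (T − A)/b.

With cells and instrument settings fixed, that share depends on delivery, on the vector and on the protein, whose properties can affect both b and N. This causes trouble when plasmids encode different GFPs. In transiently transfected mammalian cells, the pmaxGFP protein gives more positives and higher brightness than TurboGFP, so a gap between them cannot simply be assigned to backbone or delivery.

Here, one tube supplies every test well. Protein and backbone are constant, leaving PEI dose as the variable, and half the percentage really means half the share of detectably expressing cells. She should gate intact cells, set T from the background wells, and choose the dose with the highest percent positive.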